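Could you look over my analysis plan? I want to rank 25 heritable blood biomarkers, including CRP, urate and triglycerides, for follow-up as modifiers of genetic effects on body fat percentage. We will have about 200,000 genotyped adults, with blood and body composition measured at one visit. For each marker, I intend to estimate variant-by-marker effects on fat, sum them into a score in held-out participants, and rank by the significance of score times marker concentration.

Put each marker's additive polygenic score in that product. Fat can influence these markers, and if it substantially modifies genetic effects on one, your test gives false positives. That marker contains g×fat, where g is a genetic value. The interaction score picks up g, so your product contains roughly g²×fat and predicts fat by construction. The marker's additive score lacks the g×fat term.

1. In 80% of participants, run the variant-by-marker scan of fat and an additive scan of the marker.
2. In the remainder, compute fat's additive and interaction scores, S_add and S_int, and the marker's score, S_E.
3. Fit fat ~ S_add + marker + S_int + S_int×S_E + covariates, and test the product.
4. Exchange the traits and repeat everything, correcting for 50 tests.
5. On your genotypes, simulate no interaction and each one-way interaction, matching heritabilities, correlation, skew and residual variance. Run both products both ways.

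A one-way hit only hints at direction, since the opposite test may be underpowered. Shortlist such markers where simulations give about 5% false positives and useful power both ways, and list other hits as having unresolved direction.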